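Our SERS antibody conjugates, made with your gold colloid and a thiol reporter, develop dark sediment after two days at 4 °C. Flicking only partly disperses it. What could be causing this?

The conjugates are most likely aggregating, since ordinary settled gold redisperses completely. There are three usual causes:

1. Antibody coverage is incomplete, often because excess reporter occupies the surface. Try two- to fivefold less reporter, adsorb the antibody at pH 8 to 9, and block with 1% BSA.

2. The storage buffer is too salty. Replace PBS with 2 to 10 mM borate, around pH 8.5, containing 0.5% BSA.

3. Hard spins are seeding clumps. Reduce the speed until pellets resuspend easily.

Compare UV-vis spectra after each step and after two days, as broadening or a growing red tail shows where trouble begins. If it begins before antibody addition and your reporter is 4-methoxy-, 4-hydroxy- or 4-aminothiophenol, try the electron-withdrawing nitro or cyano version, which preserves more of citrate gold's stabilising charge.

Brief bath sonication may loosen this batch, but remake it for quantitative work. If the unused colloid also has persistent sediment, please send us its lot number.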